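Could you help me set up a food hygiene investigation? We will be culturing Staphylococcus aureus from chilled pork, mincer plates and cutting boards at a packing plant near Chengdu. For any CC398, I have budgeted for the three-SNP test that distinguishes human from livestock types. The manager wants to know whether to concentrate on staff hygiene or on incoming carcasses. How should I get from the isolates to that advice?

Don't blame staff on a human call. It means only "outside the classic livestock clade", and most Chinese livestock CC398 get it, largely because the SNPs miss a regional, mostly animal clade. Check whether your suppliers' pigs carry that clade.

Sequence the human-typed isolates and build a recombination-masked tree with classic references and regional animal and human genomes, including methicillin-susceptible ones. An incomplete immune evasion cluster (scn, chp, sak) together with tet(L) supports livestock association, while a complete cluster fits people better. If your isolates join the animal clade, investigate incoming carcasses first.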